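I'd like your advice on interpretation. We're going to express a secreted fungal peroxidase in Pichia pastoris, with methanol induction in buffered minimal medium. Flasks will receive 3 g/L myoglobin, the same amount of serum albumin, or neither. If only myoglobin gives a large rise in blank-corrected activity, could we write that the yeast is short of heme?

You'd be delivering heme inside something much larger, and a means of delivery can change a readout unaided, inflating the apparent specific effect. In prime editing, simply bringing the DNA-nicking enzyme to a gene can reduce its protein without any edit, by an unknown route.

Your delivery system is globin. If it boosts yield in a way that albumin doesn't, you'd report a deficiency that isn't there.

I can only suspect this in Pichia. But with manganese peroxidase in Aspergillus niger, even lacking the protease regulator prtT, soy protein or skim milk at 5–7.5 g/L can replace hemoglobin. Albumin recovers little of the benefit, and hemin may recover none. Even there the reports are mixed, so run the test yourself.

Compare soy and milk with myoglobin at equal protein doses, from 3 to 7.5 g/L, and try fresh hemin alone and with protein. Claim a heme shortage only if hemin helps. Until then, write only that myoglobin raises activity.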